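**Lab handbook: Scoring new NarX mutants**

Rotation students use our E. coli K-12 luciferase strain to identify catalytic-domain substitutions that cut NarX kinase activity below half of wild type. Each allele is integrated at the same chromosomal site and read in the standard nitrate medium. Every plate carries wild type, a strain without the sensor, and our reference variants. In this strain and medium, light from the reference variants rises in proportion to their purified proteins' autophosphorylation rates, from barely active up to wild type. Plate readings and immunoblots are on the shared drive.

A hasty score would call a residue unimportant when a weakened kinase was still driving full output. That error arises when the reporter reaches its ceiling well below wild-type activity, and it calls for assays on purified protein. Here the reference variants show that light tracks activity across the whole relevant range, so score directly from the plates.

1. Divide luminescence by culture density and subtract the value for the sensorless strain. This removes differences in cell number and background.
2. Divide by the corrected wild-type value from the same plate, so that different days are comparable.
3. Read relative activity from the reference line, using at least three independent cultures to estimate uncertainty.
4. Consult the immunoblot for each low scorer, because missing protein also gives little light.
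5. Call a residue important if the protein is normally abundant and the confidence interval lies below one half. Call it unimportant by this criterion if the interval lies above. Leave it unresolved if the interval spans the cutoff, since either call could be wrong.
6. Record the strain and medium with your calls, because the calibration applies to those conditions. There is no need to purify mutants that look normal.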